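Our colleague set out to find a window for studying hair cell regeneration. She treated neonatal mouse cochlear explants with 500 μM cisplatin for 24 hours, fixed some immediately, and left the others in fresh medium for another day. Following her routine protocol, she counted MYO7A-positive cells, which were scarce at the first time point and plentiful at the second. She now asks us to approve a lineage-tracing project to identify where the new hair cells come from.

Most people would start as she did, subtracting the first count from the second and calling the difference new cells. That assumes the unstained cells had died. After this treatment, however, nearly all hair cells can remain while their MYO7A becomes almost undetectable, probably from inhibited protein synthesis. A drug-free day restores most of the signal. Her rebound is therefore expected without any regeneration, and lineage tracing should wait until she shows that cells were lost.

We recommend repeating both time points as follows.

1. She should add phalloidin, a DNA stain and a cleaved caspase-3 antibody to her MYO7A labeling. Untreated explants should run alongside, as should a group near 100 μM, where real killing is expected.
2. Her stacks should span the bundles and the supporting cell nuclei at identical settings, followed by a high-gain pass for residual MYO7A.
3. Above all, she should credit a hair cell wherever a bundle or cuticular plate tops an intact nucleus, without requiring MYO7A. Gaps count as missing cells, while nuclear fragmentation or caspase labeling marks dying ones.
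4. She should assign each signal to its layer in orthogonal views, because at this dose the apoptotic cells tend to be the underlying supporting cells.
5. She should tabulate structural and marker counts per 100 μm in equivalent regions, listing MYO7A intensity on its own. The two counts should be equal in untreated explants.

The deciding sample is the one fixed immediately after treatment. If its structural count is already close to control, and that count holds through washout as MYO7A returns and nuclei stay normal, there are no new cells to trace.

This behavior is known only from limited work on the neonatal mouse basal turn, so her own recount matters. Preservation would not show that the cells function or last, or that such a dose is harmless.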